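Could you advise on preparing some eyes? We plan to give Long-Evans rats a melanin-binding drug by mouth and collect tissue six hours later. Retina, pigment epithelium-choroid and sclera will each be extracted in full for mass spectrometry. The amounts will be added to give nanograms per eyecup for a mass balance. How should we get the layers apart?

Your job resembles those where people avoid a helpful treatment for fear of erasing the signal. That caution can be misplaced: a protein complex clamped around spliced RNA, for instance, withstands a detergent expected to strip it off. Likewise, brief formalin fixation can leave most of a drug in pigmented rat eyes while helping the retina peel away from drug-rich pigment.

Avoiding fixation only costs you something, though, if the answer depends on which layer holds the drug. You are adding the layers together. Pigment may well cling to your retinas, but every nanogram gained by one tube is lost from another.

Dissect fresh as usual, keep all the pieces, and report the sum.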